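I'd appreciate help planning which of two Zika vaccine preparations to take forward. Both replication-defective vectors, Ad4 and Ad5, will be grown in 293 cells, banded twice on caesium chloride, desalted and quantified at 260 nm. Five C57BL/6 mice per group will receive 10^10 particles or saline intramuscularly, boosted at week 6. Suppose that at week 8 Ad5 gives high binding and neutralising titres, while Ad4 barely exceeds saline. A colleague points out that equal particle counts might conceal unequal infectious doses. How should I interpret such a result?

The obvious reading is that the Ad5 preparation is much better at inducing Zika antibodies in these mice and is the one to take forward.

Your colleague is right that absorbance at 260 nm counts DNA-containing particles whether or not they are infectious. Both stocks will come from the same cell line and purification, with banding removing most empty capsids, but their infectious fractions could still differ severalfold or more.

How large would that difference need to be? A dose of 10^10 particles is substantial for a mouse, and you are giving it twice. With an effective adenoviral vaccine, a severalfold reduction would usually lower titres while leaving them well above background. To explain a response barely above saline, the Ad4 stock would probably need to be roughly a hundredfold less infectious, which is unlikely with parallel handling. Even then, it would be the poorer of the two preparations you are choosing between. Particle count is also the standard basis for dosing these vectors, and infectious titres in 293 cells would not tell you how well each serotype enters mouse muscle.

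The obvious reading therefore holds, and a gap this large should be clear with five mice per group. Take Ad5 forward, and report that at equal particle doses it induced high binding and neutralising titres two weeks after the boost, whereas Ad4 induced little antibody in C57BL/6 mice.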